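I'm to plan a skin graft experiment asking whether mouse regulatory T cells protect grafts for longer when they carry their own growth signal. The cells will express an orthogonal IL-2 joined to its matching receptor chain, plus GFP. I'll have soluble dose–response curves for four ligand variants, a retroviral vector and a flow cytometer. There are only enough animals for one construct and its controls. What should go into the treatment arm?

The graft result will mean little unless the construct sustains cells, and those curves can't tell me which one will. In cultured mouse regulatory T cells, a weak orthogonal IL-2 fused to its receptor maintains survival and division, while a far more potent variant on the same linker does so poorly. I need a culture screen first.

1. I'll include selective ligands that look too weak alongside the potent ones.
2. I'll put each on the same glycine-serine and CD25-derived linkers, since the best linker differs between pairs. Lengths of 15–26 residues are workable for termini about 41 Å apart.
3. I'll leave transduced and untransduced cells together and withdraw cytokine, with receptor-only, starved and cytokine-fed controls.
4. I'll stain phospho-STAT5 at 15–18 hours and day three after transduction, in both populations. A poor fusion can give one positive reading.
5. I'll rank by the GFP-positive fraction on withdrawal day five divided by that on day one, then confirm with Bcl-2 staining and dye dilution.

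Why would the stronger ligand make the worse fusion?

Nobody knows. It might bind its receptor soon after synthesis and trigger degradation, or its mutations might disturb the fusion's folding or geometry regardless of affinity. The reversal rests on one ligand pair, so I can't simply pick the weakest either.

A flat ratio needs a second look. If GFP-negative cells signal, the fusion may be feeding them too. If neither population signals, I'll check the fusion protein, whose abundance GFP doesn't establish.

Before transfer, I'll confirm responses to native cytokines and confine expression to regulatory cells, because a working fusion makes autoreactive conventional T cells more damaging in mice. Whether the culture ranking holds in animals remains open. The treatment arm gets the fusion that enriches best without activating its neighbors.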